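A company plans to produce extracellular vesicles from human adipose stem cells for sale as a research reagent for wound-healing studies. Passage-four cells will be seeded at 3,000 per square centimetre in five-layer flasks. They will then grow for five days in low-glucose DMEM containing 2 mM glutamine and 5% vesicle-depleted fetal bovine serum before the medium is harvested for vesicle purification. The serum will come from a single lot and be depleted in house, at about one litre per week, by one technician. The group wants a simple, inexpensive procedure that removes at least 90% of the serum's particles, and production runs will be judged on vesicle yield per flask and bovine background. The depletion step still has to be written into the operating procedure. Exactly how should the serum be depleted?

Our first thought would be overnight ultracentrifugation, but neat serum is viscous and pellets poorly, so 90% removal is doubtful. Diluting fivefold helps, but turns our weekly litre into five. With a rotor holding about 0.4 litres, that means 5 ÷ 0.4, or about 13 overnight runs a week, which rules it out.

We could use 100 kDa centrifugal filters, which remove particles very well. However, they also retain much of the serum protein, including attachment factors and carrier-bound growth factors. That might be tolerable for a short collection from established cultures, but our cells start sparse and must grow for five days in only 5% serum. We would risk meeting the particle target while losing yield per flask.

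Polyethylene glycol precipitation is cheap and scales easily, but leaves polymer that could carry into a product sold for biological assays. A more open membrane avoids that additive. At 500 kDa, it should retain vesicles while passing most albumin and transferrin, and tangential flow limits clogging. We would need only a peristaltic pump, pressure gauges and a reusable cartridge.

So let's specify tangential-flow filtration. We thaw one litre at 4°C, clarify it at 3,000 × g for 20 minutes, and filter it at 0.45 µm. We recirculate it cold through a sanitised, rinsed 500 kDa modified polyethersulfone hollow-fibre cartridge of about 0.1 square metres, keeping transmembrane pressure below 0.3 bar and collecting the permeate. When 100 mL remains, we wash through with 200 mL of DMEM and discard the retentate. We sterilise the pooled permeate at 0.22 µm and freeze aliquots. Since we collect 900 + 200 = 1,100 mL, we use 5% × 1.1 = 5.5% in the medium.

We can be fairly confident of 90% removal, but less sure of fully preserved growth. Before fixing the procedure, we should confirm depletion by dilution-corrected particle counts, and compare five-day growth against untreated serum at our actual seeding density.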